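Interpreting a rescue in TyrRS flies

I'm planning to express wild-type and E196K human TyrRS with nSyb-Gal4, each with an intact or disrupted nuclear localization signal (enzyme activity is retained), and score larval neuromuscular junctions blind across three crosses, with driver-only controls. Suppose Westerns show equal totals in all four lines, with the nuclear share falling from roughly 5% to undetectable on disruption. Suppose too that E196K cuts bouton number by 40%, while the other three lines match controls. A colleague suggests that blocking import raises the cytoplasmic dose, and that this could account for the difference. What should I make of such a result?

Only about 5% of the enzyme is nuclear to begin with. Since total levels are equal, blocking import takes the cytoplasmic share from roughly 95% to 100%, a rise of about one part in twenty, while the nucleus loses essentially all of its supply.

For your colleague's explanation to work, that small rise would have to erase a 40% bouton deficit. It also points the wrong way: if E196K did its damage in the cytoplasm, more of it there should leave the defect unchanged or slightly worse. Nor is a little extra charging activity a plausible cure, since these neurons already have their own TyrRS plus the human enzyme. Cytoplasmic dose does not account for the difference.

I would read the result as a real rescue. Equal totals rule out lower expression, retained activity argues against a grossly misfolded protein, and the normal junctions in the import-defective wild-type line show that disrupting the signal does not itself add boutons. The data would support the conclusion that E196K needs access to the nucleus to reduce bouton number.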